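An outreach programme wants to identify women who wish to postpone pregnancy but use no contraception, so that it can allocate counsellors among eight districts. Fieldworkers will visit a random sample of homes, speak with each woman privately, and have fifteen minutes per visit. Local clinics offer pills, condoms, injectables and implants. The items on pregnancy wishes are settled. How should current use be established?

The target group is defined by an absence, and an absence is easily confused with a failure to mention something. People asked a broad question may leave out what is habitual, occasional or private, although the reasons remain untested. A woman with an implant could thus be counted as unprotected, inflating apparent need and drawing counsellors to the districts where women volunteer least.

Naming each method can reveal many modern users, and in some localities doubles the reported use of implants and injectables. Since the evidence is mixed, pilot the questions in all eight districts. Ask openly about the past month, then describe every method not volunteered, including long-acting ones, to every respondent. Record both sets of answers, and see how far nonuse falls in each district. Check large gains by asking for injection or insertion dates, and classify a woman as a nonuser only after the full list.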